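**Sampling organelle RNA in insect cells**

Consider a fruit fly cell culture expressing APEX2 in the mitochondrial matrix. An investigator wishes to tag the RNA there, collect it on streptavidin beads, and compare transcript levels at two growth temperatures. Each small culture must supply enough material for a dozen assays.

Probe concentration deserves attention first. In cultured human cells, the conventional 0.5 mM restricts matrix RNA recovery. Both biotin-phenol and biotin-aniline recover more at 5 mM, but only biotin-aniline does so without substantially more off-target RNA. Reducing peroxide exposure from one minute to 10 seconds loses little. These human-cell conditions are the first thing to try in fly cells. The investigator should therefore load 5 mM biotin-aniline for 30 minutes at a temperature suited to the cultures, apply 1 mM hydrogen peroxide for 10 seconds, quench, and extract without delay.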